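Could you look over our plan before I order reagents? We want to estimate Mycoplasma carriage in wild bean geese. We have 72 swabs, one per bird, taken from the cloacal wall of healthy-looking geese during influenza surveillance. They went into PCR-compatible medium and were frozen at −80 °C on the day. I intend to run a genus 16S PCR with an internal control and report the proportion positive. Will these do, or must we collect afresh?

Your existing swabs will do. Surveys of this kind go wrong when they borrow throat sampling from chicken work. Geese, including healthy wild ones, carry mycoplasmas mostly in the cloaca, so a throat survey can overlook the great majority of carriers. Yours came from the cloacal wall, which is the site I would have chosen, and you can proceed as planned.

Extract the DNA and run your genus screen. If an internal control fails, dilute or re-extract that sample before scoring it. Divide the positives by the number of birds with valid results, add a confidence interval, and label the figure as cloacal detection in bean geese.

If you also want names, test first for M. anserisalpingitidis and confirm a few by partial rpoB sequencing. Follow with assays for M. anseris, M. anatis and M. cloacale, and sequence the 16S product from any positives left over. A high proportion would be unsurprising and would not mean that the flock is diseased.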